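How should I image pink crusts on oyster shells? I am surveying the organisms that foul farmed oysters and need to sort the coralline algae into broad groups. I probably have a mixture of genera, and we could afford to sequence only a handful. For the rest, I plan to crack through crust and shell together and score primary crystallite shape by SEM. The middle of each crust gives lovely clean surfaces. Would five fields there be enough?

The position of the fields matters more than their number. The middle is generally perithallus, and in *Lithophyllum* its crystallites often look granular even though the plant makes rhomboidal plates. Extra fields would just repeat that error.

Move down to the hypothallus, the cells lying against the shell, where plates are clearest. If cracking destroyed it, use cells creeping across the roof of a buried conceptacle. Focus between neighbouring filaments and inspect the outermost wall layer for face-on rhomboids roughly 0.3–0.4 µm wide. Check several cells and label every score by tissue. Without any hypothallus, try epithallial and meristem side walls, and leave the shape undetermined if you see only grains.

Run your sequenced handful first. This advice comes from limited work on *Lithophyllum*, and other labs have had mixed success. Published groupings also rely on epithallial and meristem walls, so you need to see whether hypothallial shape actually separates your genera. If it does, treat rhomboids accompanied by radial secondary rods as support for the Lithophylloideae.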